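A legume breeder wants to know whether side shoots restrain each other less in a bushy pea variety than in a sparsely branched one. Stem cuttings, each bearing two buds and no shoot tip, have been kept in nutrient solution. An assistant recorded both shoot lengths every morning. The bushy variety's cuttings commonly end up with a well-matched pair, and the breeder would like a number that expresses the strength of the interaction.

First plot each cutting's upper shoot length against its lower shoot length, connecting the mornings in order. The reason follows from how length accumulates.

Ignoring initial size, a shoot growing at rate r for time t reaches length rt. Its starting date does not enter that product. Two shoots with equal rates and durations thus give a relative growth index, longer length / combined length, of rt / 2rt = 0.5, whether they grew together or one waited until the other stopped.

The plot restores the missing order. When both grow together, both coordinates increase and the path is diagonal. When one suppresses the other, only one increases, so the path follows an axis and the index approaches 1. If the leader then stops and its partner starts, the path turns toward the diagonal and the index falls, potentially through most of its range.

The breeder should therefore compare the fraction of cuttings following each path, accepting a low index as weak competition only for simultaneous growth. Such handovers are known from certain Arabidopsis lines, but their frequency in pea is uncertain. Check by plotting lengths against time and seeing whether second shoots begin only as first shoots slow.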